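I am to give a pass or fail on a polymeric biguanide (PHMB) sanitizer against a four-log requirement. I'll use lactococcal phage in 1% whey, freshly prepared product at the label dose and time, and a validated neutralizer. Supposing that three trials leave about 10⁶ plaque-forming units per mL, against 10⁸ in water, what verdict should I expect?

Underdosing would be the first objection, but the product will be fresh and used as labelled.

I am, though, counting objects that could each conceal several individuals, and such counts run low. PHMB can gather intact phages into clumps that make one plaque each, flattering the product even with good neutralization. To publish a log reduction, I would need to compare times and dilutions for erratic titers.

But I only owe a verdict, and that error runs one way. Every plaque needs at least one infectious phage. Passing requires no more than 10⁴ per mL, and I would have at least a hundred times that. Clumps could only mean still more survivors. I'll run the ordinary test and, on those numbers, record a fail.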